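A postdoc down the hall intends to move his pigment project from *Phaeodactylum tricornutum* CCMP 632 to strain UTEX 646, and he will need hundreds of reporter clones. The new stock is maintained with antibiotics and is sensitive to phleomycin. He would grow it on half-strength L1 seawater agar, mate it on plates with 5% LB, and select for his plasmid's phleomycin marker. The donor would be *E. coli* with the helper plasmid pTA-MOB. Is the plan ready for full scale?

He should first settle which growth medium to use. In antibiotic-maintained CCMP 632, spending the four days before mating on 5% LB agar more than doubles both cell yield and colonies per cell. Should UTEX 646 share that response, treating LB as something only the donor needs would cost him over half his colonies. The benefit is not established for his new strain, though, and broth can encourage contaminants. I recommend this small comparison.

1. Prepare half-strength L1 plates with 1% agar, three with 5% LB and three without. Inoculate them equally and incubate for four days at 18°C under a 14-hour day.
2. Harvest each separately, count the diatoms, and examine the suspensions microscopically for bacteria.
3. Bring each to 5 × 10⁸ diatoms/mL. Matching densities separates a larger harvest from a better yield per cell.
4. Grow one 50 mL donor culture to an OD600 of 0.8–1.0 for every three matings, resuspending each in 600 µL SOC medium. Pool these so that all samples receive the same batch.
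5. Mix 200 µL of donor with 200 µL of each diatom sample. Spread every mixture on fresh 5% LB plates, and include a control without donor. Incubate for 90 minutes in the dark at 30°C.
6. Give the cells two days under growth conditions, then resuspend them in L1. Plate equal portions on LB-free half-strength L1 agar with 20 µg/mL phleomycin.
7. Count after 7–10 days. The control must have no colonies for the comparison to be usable.

If LB brings bacterial overgrowth or lowers the count, he should use plain agar, or clean the stock and test again. If nothing differs, he can choose either. If it raises cells or colonies without those problems, he should scale up with LB in the growth plates.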